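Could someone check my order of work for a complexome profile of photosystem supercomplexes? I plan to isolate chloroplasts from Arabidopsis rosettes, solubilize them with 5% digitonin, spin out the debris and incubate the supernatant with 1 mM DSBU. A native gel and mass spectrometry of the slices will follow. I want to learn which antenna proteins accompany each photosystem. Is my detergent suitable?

Yes, it is. Digitonin runs into trouble when Arabidopsis chloroplasts are treated with DSBU before extraction, because protein recovery then drops as the dose goes up. Someone seeking large assemblies with that order of work should use about 1 mM DSBU, extract with 1% SDS and quote only apparent masses.

Your DSBU goes into the supernatant, after the complexes have been solubilized, and that doesn't cause the loss. SDS at your extraction step would break up complexes that have no links yet to hold them. Keep the digitonin and run your native gel as planned.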